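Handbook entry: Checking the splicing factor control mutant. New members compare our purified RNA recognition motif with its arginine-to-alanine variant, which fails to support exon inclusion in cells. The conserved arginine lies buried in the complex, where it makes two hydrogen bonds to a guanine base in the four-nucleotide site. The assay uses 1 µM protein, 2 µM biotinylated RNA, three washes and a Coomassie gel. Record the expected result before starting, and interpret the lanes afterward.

A mutant can keep a strong band when it loses one peripheral backbone contact from a long, tight interface and the reagents are far above Kd. This arginine, however, makes a buried, base-specific contact in a small site. There is no long channel of other contacts to compensate, so the usual expectation applies.

1. Write down a clearly weaker or absent mutant band as your prediction. Losing this kind of contact can cost orders of magnitude in affinity, enough to show even with micromolar reagents.

2. Spin both proteins and save a sample of each input. Precipitation or unequal loading would otherwise look like lost binding.

3. Incubate each protein with RNA beads and with empty beads in the same buffer. The empty beads show how much protein sticks without RNA.

4. Wash all tubes for the same length of time. Without rebinding, the fraction surviving is exp(−koff × t), where koff is the dissociation rate and t is total wash time, so uneven timing creates differences of its own.

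5. Run inputs and eluates together, subtract the background, and divide each eluate by its input. Confirm that wild type is well above background, because a blank mutant lane means nothing if the assay has failed.

6. Read a faint mutant band as impaired RNA binding. Compare the proteins by circular dichroism before attributing the whole loss to the guanine contact, since misfolding also lowers recovery.

7. Confirm the difference once by titrating each protein against trace RNA in a gel shift. Predictions from contact position rest on limited evidence and have fared unevenly across labs, and a single band cannot supply a Kd.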